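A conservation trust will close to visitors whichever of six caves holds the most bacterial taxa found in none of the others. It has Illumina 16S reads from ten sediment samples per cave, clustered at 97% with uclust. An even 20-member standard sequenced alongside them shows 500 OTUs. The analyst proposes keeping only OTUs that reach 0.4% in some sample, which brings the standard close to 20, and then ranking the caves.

Use a gentle filter and repair the processing before ranking any cave.

**1. How could the proposal close the wrong cave?**

Taxa unique to a cave may all be scarce. The standard's members, at about 5% each, clear 0.4% easily, so its tidy count says nothing about losses from the sediments.

**2. What should be done about the 500 OTUs?**

Eliminate non-16S reads before clustering, then OTUs with one or two reads, then provisionally those below 0.005% of the grand total. Confirm the standard's members and inspect its extras for reference mosaics (chimeras) or sediment sequences (likely contamination). If it is still several-fold too rich, address contamination and move to UPARSE, mothur or a denoiser. Uclust's many artefacts could otherwise count as unique taxa.

**3. When is the ranking believable?**

It should hold after rarefying, across several cutoffs examined with cave names hidden. With 60 equally deep samples, even 0.005% demands 0.3% of a taxon confined to one, so lower it if credible local taxa drop out. Weigh trace occurrences against leakage into the standard. True richness remains unknown, so the ranking is only relative.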